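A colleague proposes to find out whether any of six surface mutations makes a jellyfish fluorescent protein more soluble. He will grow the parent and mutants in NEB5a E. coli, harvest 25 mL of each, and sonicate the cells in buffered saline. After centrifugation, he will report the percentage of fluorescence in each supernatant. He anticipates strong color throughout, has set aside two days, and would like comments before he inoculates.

The fractionation is sensible, but I would change the lysis. Strong color is compatible with poor solubility, as AausFP1 shows in this strain at 37°C. Working experience is also that sonication can leave extra aggregated protein in the supernatant, which could make a useless mutation look helpful. I recommend B-PER detergent with no sonication as his starting screen. It has not been demonstrated to be better, and outcomes differ across labs, so he needs a direct comparison too.

He should grow each construct in replicate, together with empty vector and mEGFP, keeping temperature, maturation time and any freezing the same. Each gram of wet cells gets 4 mL of B-PER, gentle vortexing to full resuspension, and 15 minutes of rocking. After setting aside a little total lysate, he should spin the rest for 10 minutes at more than 20,000 × g, draw off the supernatant, and make the pellet up to that volume with B-PER.

His score is S/(S + P), where S and P are background-corrected supernatant and pellet fluorescence, diluted until the response is linear. Their sum should come close to the total. A low mEGFP score points to unbroken cells, and he should then strengthen lysis across the board, perhaps with a freeze and thaw. SDS-PAGE of the fractions will catch misfolded protein that gives no light.

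For the comparison, he should divide cultures of the parent, two mutants and mEGFP, treating one half with detergent and sonicating the other before identical spins. Agreement frees him to use either. A gain with sonication calls for size-exclusion runs on both supernatants, where added fluorescent aggregate favors detergent and added normal-sized protein suggests that detergent extracts too little.

I support the work with these changes. He should treat gaps within replicate scatter as ties, and credit a mutation only after size-exclusion chromatography, since a good extract can still contain large aggregates.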